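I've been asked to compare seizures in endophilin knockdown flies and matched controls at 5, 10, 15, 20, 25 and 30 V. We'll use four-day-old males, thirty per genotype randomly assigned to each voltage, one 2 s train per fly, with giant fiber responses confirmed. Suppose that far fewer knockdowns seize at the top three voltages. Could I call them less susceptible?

A rising series with non-responders at the top makes me think about exposure history, since a challenge can lose force as it goes on. In zebrafish kept in a kinase inhibitor, the target's phosphorylation can return despite daily fresh drug, possibly through feedback. In flies, weak trains can apparently protect against later ones, making some genotypes look falsely resistant.

But that requires an earlier train in the same animal. My voltages are spread across separate flies, so one tested at 30 V has never had the lower five.

So yes, that result would support lower baseline susceptibility. I'll run it as planned, fit seizure probability against voltage and genotype, and report the difference with its confidence interval.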